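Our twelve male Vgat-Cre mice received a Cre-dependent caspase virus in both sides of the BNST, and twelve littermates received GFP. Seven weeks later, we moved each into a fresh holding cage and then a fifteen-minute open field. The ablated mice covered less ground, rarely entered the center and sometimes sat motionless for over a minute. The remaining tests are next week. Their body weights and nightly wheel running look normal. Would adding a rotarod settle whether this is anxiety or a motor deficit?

A rotarod would leave a third explanation untested, which is seizures. Removing BNST inhibitory neurons can cause epilepsy by seven weeks, and a fresh cage may provoke an attack, leaving a mouse postictal as the trial starts. Normal wheel running cannot exclude that. The trigger is poorly documented, so look for it directly.

Begin with a blinded review of your videos for facial movements, head nodding, forelimb clonus and falling, and check for unexplained deaths.

Then do the decisive experiment. Give both groups frontal and parietal screw electrodes with a cerebellar reference. After recovery, acquire 1 kHz EEG locked to video for several home-cage days, continuing through the holding cage and an unfamiliar arena.

Using baseline and GFP recordings to set thresholds, examine every long pause for spikes or high-amplitude discharges followed by suppression. State seizure incidence, and present distance and center time both with and without ictal and postictal periods, ending exclusions when the EEG recovers.

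Be cautious either way, since epilepsy can alter behavior between attacks and a short recording can miss them.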